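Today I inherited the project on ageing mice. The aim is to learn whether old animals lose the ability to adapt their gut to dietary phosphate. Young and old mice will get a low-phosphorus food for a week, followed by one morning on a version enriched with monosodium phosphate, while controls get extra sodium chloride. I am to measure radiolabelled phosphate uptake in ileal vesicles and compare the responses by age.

A quick result could say that age changes phosphate sensing when it really changes the handling of acid. Monosodium phosphate gives up protons in the body, which sodium chloride doesn't mimic, and I can't assume that old and young mice cope equally.

So I need food of equal pH. The dibasic share of the added phosphate should be 1/(1 + 10^(7 − pH)), or about 61% by moles at pH 7.2, with monobasic salt making up the rest. I'll test water slurries of both finished foods, prepared the same way, and adjust until they agree. Then I'll equalize sodium and potassium, fix the meal and collection times, and record intake. Urine pH and blood bicarbonate will show whether acid load still differs.

What I know comes from sparse rat work, where increased uptake on acidic diets hasn't been reproduced after matching. Findings elsewhere are mixed and the cause is unsettled. I'll therefore give each age the low, acidic and blended foods in parallel. Any rise unique to the acidic food gets attributed to its formulation.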